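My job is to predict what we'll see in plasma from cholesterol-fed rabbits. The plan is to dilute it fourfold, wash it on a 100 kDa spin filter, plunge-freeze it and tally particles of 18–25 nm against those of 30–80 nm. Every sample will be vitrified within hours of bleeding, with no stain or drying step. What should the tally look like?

I needn't worry about particles collapsing as they dry, since they never will dry.

What bothers me is that the filter keeps more than I intend to count. When a picture is taken through a slab full of macromolecules, their shadows accumulate into a mottle. Whether something stands out from that depends on its size and contrast, and being numerous doesn't help.

Rabbit immunoglobulins and fibrinogen exceed the cutoff, and some albumin should linger too. I therefore suspect that the small class will be undercounted. Since this diet also raises large lipoproteins, a tally dominated by them would look entirely believable, and I could wrongly conclude that LDL is scarce.

For human plasma the outcome is established. Washed 100 kDa retentate obscures LDL, and a successful grid has visible VLDL, infrequent small vesicles and only putative LDL. Switching to a 35 nm column clears the protein but depletes the very class I'm missing.

I'll forecast grainy images with recognisable large spheres, and offer no ratio. To check the rabbit material, I'll compare purified LDL in buffer with an equal spike in retentate. For real LDL measurements, I'll pilot density ultracentrifugation.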